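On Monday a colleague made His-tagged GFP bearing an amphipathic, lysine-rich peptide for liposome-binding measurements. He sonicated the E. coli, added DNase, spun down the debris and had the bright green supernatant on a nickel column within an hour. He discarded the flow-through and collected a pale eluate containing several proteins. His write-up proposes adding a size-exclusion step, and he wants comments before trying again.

Size exclusion cannot recover protein that never bound. Cationic fusions like this often slip past nickel, possibly with their tags masked, and DNase with fast handling may not prevent it. He should gently mix fresh, unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, then clarify and load. The imidazole elution buffer also needs 0.2% sarkosyl, which he must dialyze away before adding liposomes. Expect better capture of folded protein, though supporting evidence is narrow. He can confirm it by blotting treated and untreated flow-throughs and checking brightness.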